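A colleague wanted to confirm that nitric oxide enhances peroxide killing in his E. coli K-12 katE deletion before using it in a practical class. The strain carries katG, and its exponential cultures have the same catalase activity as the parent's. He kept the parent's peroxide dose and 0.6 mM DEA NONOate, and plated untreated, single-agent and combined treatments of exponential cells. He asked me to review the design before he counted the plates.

The design is sound. A donor dose chosen in wild type can mislead when catalase is gone, because extra NO then has no catalase to inhibit and its protective effect can cancel the remaining sensitization. These cells retain normal catalase activity through KatG, so the high dose keeps its benefit and needs no new titration. He should count the plates, convert the counts to surviving fractions S, and calculate log10[S(both) / (S(donor) × S(peroxide))]. A value consistently below zero across replicates confirms sensitization.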